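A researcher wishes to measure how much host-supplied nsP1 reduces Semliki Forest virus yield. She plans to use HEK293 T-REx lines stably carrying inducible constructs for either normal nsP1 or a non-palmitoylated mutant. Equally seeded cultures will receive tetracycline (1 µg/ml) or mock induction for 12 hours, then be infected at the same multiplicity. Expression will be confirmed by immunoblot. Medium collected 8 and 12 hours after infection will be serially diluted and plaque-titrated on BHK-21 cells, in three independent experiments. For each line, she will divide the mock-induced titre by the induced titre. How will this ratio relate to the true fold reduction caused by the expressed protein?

A plaque titre counts infectious particles in the medium. The ratio therefore responds to anything that differs between induced and mock-induced cultures and changes infectious output, and comparing within each line removes clonal differences in permissiveness.

Tetracycline is the obvious additional difference. To account for a severalfold reduction, it would have to impair the cells or the virus substantially within 20 to 24 hours. At 1 µg/ml, roughly 2 µM, it is a routine inducing dose that has little effect on cytoplasmic translation, on which this virus depends. Mitochondrial effects are possible but should be slight at this dose and duration. Serial dilution also makes carryover onto the BHK-21 cells negligible. If nsP1 did nothing, the ratio should therefore lie near one. Tetracycline-treated parental cells would confirm this cheaply, but there is little reason to expect a meaningful drug effect.

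Two things could hide some inhibition. Leaky expression could lower the mock-induced titre, but repressed expression is normally a small fraction of the induced level, and the immunoblot of uninfected cultures would reveal a substantial leak. Residual inoculum could set a floor under the induced titre, but by 8 to 12 hours this fast-growing virus should have produced far more progeny than remains after ordinary washing. That floor would matter only if inhibition were nearly complete.

The ratio should thus be a good estimate of the true fold reduction caused by each expressed protein at that sampling time, with any leak making it slightly conservative. A ratio of ten means about 90% less infectious virus. The two times should be reported separately, since a delay in replication can give a larger ratio at 8 hours than at 12, and comparison of normal and mutant nsP1 should take their expression levels into account.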